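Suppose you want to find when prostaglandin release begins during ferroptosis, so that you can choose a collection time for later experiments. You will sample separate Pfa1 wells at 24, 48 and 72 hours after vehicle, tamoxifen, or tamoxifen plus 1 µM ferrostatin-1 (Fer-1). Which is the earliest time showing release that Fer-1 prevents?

At any time, concentration equals what the medium supplied, plus production, minus removal. Living cells remove many oxylipins, so death could lift a curve without extra production. You therefore need incubated cell-free medium, M, at every harvest. With induced cultures I and vehicle V, net release requires I > max(M, V).

Next write I = V × a, where a is fold induction. With inhibitor, the level is R = F × b, where F is the Fer-1-only baseline and b is the remaining induction. If R = V, then b = V/F, which exceeds one whenever Fer-1 lowers the baseline. Overlapping curves can thus conceal continuing induction.

This dose does lower basal prostaglandin release in Pfa1 cells at 72 hours. Earlier times are an open question, so measure F and count cells at each harvest.

Try comparing a and b through an induction-by-Fer-1 interaction on log concentrations, though its reliability here is unproven. Choose the earliest harvest where I clears both references and R/F is convincingly below I/V.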